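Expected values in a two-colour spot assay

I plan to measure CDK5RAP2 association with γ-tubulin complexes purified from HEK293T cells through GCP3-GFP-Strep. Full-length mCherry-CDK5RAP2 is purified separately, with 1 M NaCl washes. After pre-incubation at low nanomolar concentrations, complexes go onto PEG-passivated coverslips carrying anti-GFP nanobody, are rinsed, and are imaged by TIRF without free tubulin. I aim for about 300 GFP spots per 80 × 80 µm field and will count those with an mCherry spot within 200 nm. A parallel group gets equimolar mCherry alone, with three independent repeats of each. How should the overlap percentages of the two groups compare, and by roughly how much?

Your denominator is everything carrying GFP that the nanobody captures, which will include some GCP3 subcomplexes alongside complete rings. CDK5RAP2 binds the complex directly through its CM1 region and needs no free tubulin, but incomplete assemblies may hold it less well, and endogenous partners may occupy some sites. The 1 M NaCl washes should strip most unlabelled γ-tubulin complexes from your CDK5RAP2, leaving it available to bind.

The first risk is losing real association before you count it. Some protein will stick to tubes at low nanomolar concentrations, some will dissociate during the rinse, and some mCherry will be immature or bleached. To erase the difference, these losses would have to remove well over nine-tenths of the signal. That is unlikely, because CDK5RAP2 binds stably enough for its CM1 fragment to pull down the complex, and its dimers offer two chances of a working fluorophore. If 60% of mCherry molecules fluoresce, about 84% of dimers will be visible.

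The second risk is overlap without binding. The anti-GFP nanobody should not capture mCherry, but a large coiled-coil protein may stick to PEG defects more than mCherry alone does. With 300 red spots in 6,400 µm² and a search area of 0.126 µm², chance overlap is about 0.6%. Even 1,000 red spots give only 2%, and you would need over 5,000 to reach 10%. Shifting one channel by a few micrometres will measure this background in each group.

You should therefore see clearly greater overlap with mCherry-CDK5RAP2. My rough expectation is a few tens of percent, perhaps 15–50%, against about 1% or less for mCherry alone, a difference of tenfold or more. The exact value will depend on concentration and preparation quality, and it will probably understate the occupancy of complete rings before rinsing.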